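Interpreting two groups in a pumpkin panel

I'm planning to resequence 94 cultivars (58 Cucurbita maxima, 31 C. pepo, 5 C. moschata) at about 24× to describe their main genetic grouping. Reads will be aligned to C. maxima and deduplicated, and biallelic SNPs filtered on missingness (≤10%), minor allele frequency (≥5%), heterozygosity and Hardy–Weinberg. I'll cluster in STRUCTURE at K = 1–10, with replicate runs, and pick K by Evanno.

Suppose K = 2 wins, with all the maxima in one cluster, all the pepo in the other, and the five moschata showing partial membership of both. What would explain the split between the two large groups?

Let's follow a stretch of DNA from a pepo plant. It has been inherited within a lineage separated from maxima for millions of years, accumulating substitutions while crossing barriers limited exchange. Harvest, storage and extraction leave that record essentially intact. It is then fragmented, read about 24 times and aligned to another species' genome.

Here we might lose it, because divergent pepo reads map less well to maxima. But our missingness filter allows only nine absent cultivars, so sites that fail across the 31 pepo are discarded. We keep mainly regions that align in both species, where errors would have to outweigh abundant real differences to create the split. That is implausible at this depth.

Next our fragment meets the Hardy–Weinberg filter. If we test the pooled panel, a site fixed for different alleles in each species lacks heterozygotes and is thrown out. That could remove many informative SNPs, so we should test within species, but it weakens the separation and cannot manufacture it.

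Finally it reaches STRUCTURE, which assumes randomly mating populations, and Evanno, which often favours K = 2. Could the model be imposing our groups? Inbred cultivars do violate its assumptions, which can distort finer clusters and membership fractions. To change the main division, though, differences within species would have to rival those between them. We have instead recovered the species identity of all 89 plants from their genotypes, and PCA or a distance tree should separate them the same way.

So the split is explained by real species divergence between C. maxima and C. pepo. It is the top level of structure in this panel and leaves room for subgroups. The five moschata most likely show partial membership because a small sample of a third species has to be fitted into two clusters, so we shouldn't read them as hybrids.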